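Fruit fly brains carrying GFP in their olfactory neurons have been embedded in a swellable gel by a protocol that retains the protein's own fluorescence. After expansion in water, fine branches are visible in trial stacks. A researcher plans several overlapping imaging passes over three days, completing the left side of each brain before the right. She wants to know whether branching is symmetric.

**Most people would start by lowering the laser power. What does that leave unsolved?**
Lower power reduces bleaching and is worth keeping, but repeated passes add up, and GFP also fades while it waits at room temperature. Thin branches on the right could disappear, creating a false asymmetry.

**How should the gels be prepared?**
She should dissolve 1 g of EDTP per 99 g of water and use this for both expansion and imaging, so that the additive stays in the gel. EDTP is sold as Quadrol and is a different compound from EDTA. It makes GFP brighter and partly protects it. She should stay at 1%, since higher doses can alter sample size, and measure the expansion factor in this solution.

**What should she verify before using her best brains?**
Support for protection over days is mainly qualitative, so she should put spare gels through the full schedule with EDTP, without it, and in a pH-matched control. Retention is final divided by initial background-subtracted intensity, with the baseline taken after equilibration. Regions imaged only at the start and end distinguish storage fading from bleaching.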